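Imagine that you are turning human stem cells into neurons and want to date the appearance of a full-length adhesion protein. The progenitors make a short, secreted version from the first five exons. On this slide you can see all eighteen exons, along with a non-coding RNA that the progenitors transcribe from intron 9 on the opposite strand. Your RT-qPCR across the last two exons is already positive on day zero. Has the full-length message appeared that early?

You cannot tell yet. The promoter of that antisense RNA may also send a transcript forward, joining an unannotated first exon to exons 10 through 18. Your primers would count it as full-length message, and even sequencing the product would reveal nothing wrong. So move the forward primer upstream of the promoter, into exon 9, and put the reverse in exon 10. An RNA born in intron 9 lacks the forward site. Our precedent is triadin in mouse heart, so use 5′ RACE to learn whether this human gene behaves likewise.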